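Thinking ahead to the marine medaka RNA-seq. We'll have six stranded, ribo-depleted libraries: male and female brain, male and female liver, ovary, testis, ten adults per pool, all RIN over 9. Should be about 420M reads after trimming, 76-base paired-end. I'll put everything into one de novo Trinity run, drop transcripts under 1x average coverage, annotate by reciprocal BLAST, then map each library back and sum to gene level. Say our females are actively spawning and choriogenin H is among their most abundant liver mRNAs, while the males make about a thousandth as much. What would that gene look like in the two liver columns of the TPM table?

It helps to put rough counts on this. Your 420M reads give about 70M per library, or 35M pairs if mates were counted separately. If choriogenin H takes 1 to 5% of female liver fragments, that is roughly 350,000 to 1.75M pairs, leaving the males with 350 to 1,750. Over a transcript of about 2 kb, even the male library gives around 25 to 130x coverage.

Could de novo assembly leave a gap and produce a false zero? That mainly threatens scarce transcripts near your 1x cutoff. Here the combined coverage is in the tens of thousands, and both sexes map to the same assembly. Extreme depth and the gene's repetitive region could split it into several contigs, but that affects both columns similarly. Just check that reciprocal BLAST hasn't named one piece and left others out of the gene sum.

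TPM is also a share of the library, and vitellogenins and choriogenins take up much of a spawning female's output. If they took half, other genes' TPMs would halve, so the TPM ratio could differ from the per-cell ratio by about twofold. That is small beside a thousandfold difference.

The male signal is low enough that index misassignment deserves a thought, since 0.1% of female reads landing specifically in that library would double it. Single indexing on a patterned flow cell can reach that level, whereas unique dual indexes keep it far below. It bears on the exact ratio, but wouldn't erase the contrast.

Expect choriogenin H in both columns, at roughly tens of thousands of TPM in female liver and tens of TPM in male liver, about three orders of magnitude apart. Both could be lower if abundant noncoding RNAs survive depletion. It should look overwhelmingly female-biased, with a clearly measurable male value.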